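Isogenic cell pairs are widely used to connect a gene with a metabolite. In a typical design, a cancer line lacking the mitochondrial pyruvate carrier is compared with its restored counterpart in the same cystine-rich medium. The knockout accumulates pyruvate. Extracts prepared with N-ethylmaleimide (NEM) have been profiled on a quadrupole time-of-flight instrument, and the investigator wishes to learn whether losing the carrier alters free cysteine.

Pyruvate captures cysteine as the thiazolidine 2MTDC whether it is supplied or made internally. NEM, even at 0.5 mM, empties this reservoir during sample preparation. The capped signal thus includes bound cysteine and can make genotypes with different free pools look identical.

The remedy is to omit NEM and read two stable surrogates generated inside the cell: 1DC, from cysteine and dihydroxyacetone phosphate, and 3GC, from cysteine and glyceraldehyde-3-phosphate.

**Prepare references.** Combine each triose phosphate separately, at 1 mM, with 2.5 mM labelled cysteine. After one hour at 37°C, add ten volumes of capping solvent (80% methanol, 0.5 mM NEM, 2 mM ammonium formate, pH 7).

**Harvest.** Grow three sets of each genotype in six-well plates and use one to determine cell volume. Give the others two ice-cold saline washes on ice. Collect one set in plain 80% methanol and the other in capping solvent, at 500 µL per well.

**Concentrate.** Clear the lysates for five minutes at 17,000 × g and 4°C, and dry 350 µL under vacuum. Take up in 80% methanol at 40 µL per µL of cells, vortex and clear again. Add equal amounts of the references, withholding a portion for 2MTDC because they contain NEM.

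**Acquire.** On alkaline ZIC-pHILIC, 1DC elutes just ahead of 3GC, both at [M−H]⁻ 192.0336. Carboxyethylcysteine shares this mass, so retention and fragment spectra must match the references. Record 2MTDC at [M−H]⁻ 190.0180 and Cys–NEM at [M+H]⁺ 247.0747.

**Calculate.** Express each conjugate-to-reference area ratio in the knockout relative to the restored line. A decrease, accompanied by increased 2MTDC and sustained Cys–NEM, points to sequestration.

**Validate.** Carrier loss may disturb glycolysis, so triose phosphates must be measured, and any shift confounds the comparison. Examine spent medium for altered conjugate export. Evidence for the markers is sparse and comes from added pyruvate, so confirm that they increase from 50 to 800 µM cystine and decrease under 0.5 µM erastin. They build up gradually and support only relative comparisons.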